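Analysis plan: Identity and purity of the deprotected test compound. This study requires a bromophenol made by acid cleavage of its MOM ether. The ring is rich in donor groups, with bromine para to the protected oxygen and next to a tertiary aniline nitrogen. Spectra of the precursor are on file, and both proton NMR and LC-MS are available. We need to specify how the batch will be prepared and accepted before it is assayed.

A batch cleaved with HCl and passed on NMR alone could be called pure while containing the aryl chloride, which shares its splitting pattern. HCl can also debrominate this ring. We will therefore match the acid to the ring halogen, generating HBr by slowly adding 4 equivalents of acetyl bromide to the substrate in dry methanol at −60 °C. After 30 minutes cold and about 12 hours at room temperature, evaporation will provide the hydrobromide. Because precedent is limited, a small portion will go first, with LC-MS checks for both impurities.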